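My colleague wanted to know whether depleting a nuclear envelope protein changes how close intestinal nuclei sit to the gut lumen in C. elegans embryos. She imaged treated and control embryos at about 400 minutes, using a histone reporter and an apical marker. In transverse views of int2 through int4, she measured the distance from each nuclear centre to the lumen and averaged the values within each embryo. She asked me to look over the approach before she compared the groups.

Her approach is sound. Nuclear positions mislead in these rings when they stand in for the orientation of whole cells, since an unrotated left/right pair can still hold one dorsal and one ventral nucleus. A claim about rotation would therefore require membrane-labelled boundaries scored against the midlines.

Her question concerns the distance from nucleus to lumen, and she has labelled both ends of that distance. The measurement holds whether or not a ring has turned. I told her to compare the stage-matched groups as planned, using the images she already had.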